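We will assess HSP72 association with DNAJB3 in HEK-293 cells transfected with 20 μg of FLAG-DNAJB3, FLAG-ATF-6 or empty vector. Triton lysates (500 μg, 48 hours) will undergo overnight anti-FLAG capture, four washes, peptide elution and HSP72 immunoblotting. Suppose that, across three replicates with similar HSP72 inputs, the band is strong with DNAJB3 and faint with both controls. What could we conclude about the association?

The blot responds to HSP72 that stays on the resin through four washes and is then released by FLAG peptide. That could include HSP72 held by DNAJB3, but also HSP72 adhering to the beads, antibody or tag. If there were no association with DNAJB3, similar inputs should give similarly faint bands in all three eluates. Empty vector measures resin background, FLAG-ATF-6 tests the tag, and peptide elution leaves much nonspecifically adsorbed material behind. Background therefore cannot reasonably explain a strong band confined to DNAJB3.

A more specific concern is that HSP72 binds poorly folded proteins, so heavily overexpressed DNAJB3 might be captured as a client. If HSP72 simply bound any overproduced bait, ATF-6 should also recover it. That comparison would weaken if much less ATF-6 were captured, which a FLAG blot of the eluates would show. Some client binding remains possible, but DNAJB3 carries a J domain, the established module for engaging HSP70 proteins, making co-chaperone binding the more natural explanation. Either mode would still be an association.

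The proteins could also meet during the overnight incubation. However, both have access to the cytosol, so lysis is not bringing together proteins that are normally separated. Exchange in the lysate limits inferences about the fraction bound in living cells, but it does not explain away the selectivity.

The result would support the conclusion that HSP72 specifically and reproducibly associates with FLAG-DNAJB3 in HEK-293 lysates, relative to both controls. The experiment is suitable for that claim as planned. It does not establish direct contact, J-domain dependence or association at endogenous DNAJB3 levels, which are separate questions.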